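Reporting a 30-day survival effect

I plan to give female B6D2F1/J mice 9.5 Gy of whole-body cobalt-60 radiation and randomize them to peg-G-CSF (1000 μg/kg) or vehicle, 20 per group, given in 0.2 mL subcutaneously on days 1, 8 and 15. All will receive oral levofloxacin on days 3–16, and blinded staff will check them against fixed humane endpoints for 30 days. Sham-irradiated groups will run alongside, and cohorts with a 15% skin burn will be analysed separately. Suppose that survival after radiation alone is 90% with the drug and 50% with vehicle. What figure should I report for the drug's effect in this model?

Report an absolute increase in 30-day survival of 40 percentage points: 90% (18/20) with peg-G-CSF versus 50% (10/20) with vehicle. The 95% confidence interval for the difference is roughly 12 to 61 points, and a two-sided Fisher's exact test gives a p-value of about 0.014. You can add that mortality fell from 50% to 10%, a relative risk of 0.20.

Handling and injected fluid can affect irradiated mice, and 0.2 mL is roughly 1% of body weight, so it is reasonable to ask whether the injections contributed. However, the vehicle group receives the same volume by the same route on the same days. Any harm from restraint or benefit from fluid is already included in its 50% survival and cannot explain the gap. Nor have the injections pushed control survival so close to zero or 100% that a benefit would be hidden. No correction or additional uninjected group is needed.

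Randomization, shared antibiotic treatment and blinded use of fixed endpoints let you attribute the difference to the drug. Describe it as the effect of 1000 μg/kg peg-G-CSF on days 1, 8 and 15 in female B6D2F1/J mice given 9.5 Gy with levofloxacin support. Show the Kaplan–Meier curves, counting mice euthanized at humane endpoints as deaths, and report the burn cohorts separately as planned.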